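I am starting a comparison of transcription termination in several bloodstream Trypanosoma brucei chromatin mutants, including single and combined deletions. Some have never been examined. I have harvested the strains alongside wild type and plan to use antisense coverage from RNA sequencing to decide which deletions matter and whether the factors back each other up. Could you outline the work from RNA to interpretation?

Your most important decision is to prepare two kinds of library, because each overlooks a defect. Base J loss creates antisense peaks near termination sites in poly(A)-selected RNA, with almost no change in rRNA-depleted RNA. H4v loss lifts antisense across entire units by up to about twofold in depleted RNA, with little change in poly(A) RNA.

Depletion sounds comprehensive, but it yields 10–100 times more wild-type antisense, which probably swamps the peaks. A k-fold rise in a fraction f alters the total by 1 + f(k − 1), so a fivefold rise in 2% reads as 1.08-fold, however deeply you sequence.

1. Take at least three replicates per strain. From each, build a stranded oligo(dT)-selected library and a stranded, random-primed, depleted library. If money is short, poly(A) suits known local J effects and depletion suits known broad H4v effects, but your unexamined mutants require both.
2. Count the two strands across complete chromosomes, using 5 kb windows every 1 kb, or wider ones where reads are scarce. Assign antisense from each unit's orientation. Readthrough at head-to-tail junctions falls on the sense strand.
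3. Express counts per million mapped reads and form mutant-to-wild-type ratios within each preparation. Do not normalize to total antisense or unit interiors, as this removes uniform increases.
4. Overlay the ratios on unit boundaries, and record local peaks and broad elevation as separate outcomes.
5. Make sure sense coverage is stable, and measure the difference in wild-type antisense between preparations. The magnitudes above rest on limited evidence, so include a J-null control for poly(A) and an H4v knockout for depletion if you can.
6. Label every finding with its RNA fraction. Consult both before claiming normal termination or redundancy, since a combined mutant can resemble a single mutant in one and differ in the other.

Both libraries reflect accumulated RNA. Distinguishing readthrough from changes in processing or stability takes a nascent RNA assay.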